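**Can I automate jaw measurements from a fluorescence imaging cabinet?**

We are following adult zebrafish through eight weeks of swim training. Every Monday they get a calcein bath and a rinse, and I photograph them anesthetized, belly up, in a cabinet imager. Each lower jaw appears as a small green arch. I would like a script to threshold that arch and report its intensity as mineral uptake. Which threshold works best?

**Best answer**

No threshold will work, because some of those bright pixels are skin. Each side of the jaw bears a disc and a row of breeding tubercles, whose dead, keratinized caps absorb calcein. Shedding removes that fluorescence within a day, and staining returns 7–14 days later. Your script could report this cycle as a training response, even after baseline subtraction.

A cabinet cannot resolve depth, so exclude tubercles by position:

1. Each Monday, map them in both sexes under a stereoscope, using reflected light and fluorescence, from below and from the side.
2. Align each fish's images and discard every location that ever held a tubercle, stained or dark, plus its halo.
3. Choose bone and background regions outside that mask, and include a fluorescent standard.
4. Compute F = (mean bone − mean background) / mean standard, then subtract the pre-bath F from the post-bath F.

If blur leaves no clean bone, switch to a microscope. The size of the bias is unmeasured, so compare masked with unmasked readings and validate against histology.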